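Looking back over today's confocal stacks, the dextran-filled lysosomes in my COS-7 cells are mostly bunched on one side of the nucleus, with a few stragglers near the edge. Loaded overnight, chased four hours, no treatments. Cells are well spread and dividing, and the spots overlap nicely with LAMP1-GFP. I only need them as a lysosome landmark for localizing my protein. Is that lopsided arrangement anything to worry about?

No, that is the normal arrangement. Dynein carries lysosomes along microtubules toward the centrosome, which sits to one side of the nucleus near the Golgi, so well-spread COS-7 cells typically show a lopsided cluster with a few outliers near the edge. An overnight load and four hour chase is a standard way to label them, and the LAMP1-GFP overlap supports that it worked. Keep the protocol as it is.

The one practical consequence is that the cluster shares a crowded region with the Golgi and recycling endosomes, so a protein on those can appear lysosomal by chance. When you localize yours, I'd do the following:

1. Judge overlap in single optical sections, since projections merge objects at different depths. Use a 60x or 63x high-NA objective, a pinhole of 1 Airy unit, pixels of about 70 to 100 nm and z-steps of about 0.3 µm.
2. Make use of the stragglers. They lie in thin cytoplasm and are individually resolved, so they give the clearest evidence. Score separable perinuclear spots too, because the two populations can differ in composition.
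3. Draw line profiles across a few spots. Dextran fills the lumen, so a membrane protein may form a ring around the larger ones and give a modest Pearson coefficient despite being lysosomal. The fraction of dextran spots carrying your protein is often more informative.
4. Acquire channels sequentially, with single-label controls for bleed-through, and choose low expressers if your protein is transfected.

If your protein is taggable, a minute of live imaging at a frame every second or two is especially convincing, because spots that move together are unlikely to overlap by chance. If you need antibody staining, use lysine-fixable dextran, fix in 4% formaldehyde and permeabilize gently with about 0.05% saponin, since ordinary dextran washes out. Should the dextran fade anyway, staining endogenous LAMP1 gives you a good substitute landmark.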